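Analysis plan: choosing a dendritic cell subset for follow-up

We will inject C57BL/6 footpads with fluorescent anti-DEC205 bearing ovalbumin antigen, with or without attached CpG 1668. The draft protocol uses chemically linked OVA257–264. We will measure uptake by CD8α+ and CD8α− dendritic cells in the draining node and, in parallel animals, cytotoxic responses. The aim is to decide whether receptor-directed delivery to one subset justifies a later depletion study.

Construct. We will substitute a full-length ovalbumin fusion on an antibody lacking Fc receptor binding, which delivers selectively in vivo. The drafted conjugate also binds through its peptide and reaches both subsets whatever the antibody's specificity, so its distribution cannot identify receptor-directed delivery.

Comparators. Every arm will have an isotype partner with equivalent cargo. This matters especially for attached CpG, which sends even the fusion to both subsets.

Binding analysis. Before injection, constructs and bare antibody will be compared on chilled splenic dendritic cells at 30 nM. Separate aliquots will receive 100 µg/ml unlabelled anti-DEC205 or 5 µM non-stimulatory phosphorothioate oligonucleotide 15 minutes ahead. For CpG constructs, absent inhibition will not be scored as an absent route.

Endpoints. Within each subset, targeted uptake will be estimated as anti-DEC205 fluorescence minus matched-isotype fluorescence, adjusted for labelling. Killing will get its own targeted-versus-isotype contrast, because uptake is an unreliable guide to priming.

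Decision. We will proceed to depletion with a construct that outprimes its isotype, treating its uptake pattern as the hypothesis to test.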